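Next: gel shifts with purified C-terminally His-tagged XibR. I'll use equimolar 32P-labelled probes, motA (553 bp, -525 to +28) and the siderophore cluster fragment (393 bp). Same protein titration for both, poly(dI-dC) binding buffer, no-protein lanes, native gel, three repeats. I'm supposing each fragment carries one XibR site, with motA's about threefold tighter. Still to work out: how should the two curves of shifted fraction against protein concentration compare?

With one site per probe and probe well below Kd, shifted fraction is approximately [XibR]/(Kd + [XibR]). The motA fragment offers about 1.4 times as much DNA for nonspecific binding, but excess poly(dI-dC) should swamp that small difference. Taking bound over total signal within each lane cancels labelling differences, and both probes see the same protein preparation, so its active fraction cancels from the comparison.

The curves should have the same shape and similar plateaus, with motA displaced about threefold to the left on a log concentration axis. When motA is half shifted, the siderophore probe should be roughly a quarter shifted, needing about three times as much XibR to reach halfway.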